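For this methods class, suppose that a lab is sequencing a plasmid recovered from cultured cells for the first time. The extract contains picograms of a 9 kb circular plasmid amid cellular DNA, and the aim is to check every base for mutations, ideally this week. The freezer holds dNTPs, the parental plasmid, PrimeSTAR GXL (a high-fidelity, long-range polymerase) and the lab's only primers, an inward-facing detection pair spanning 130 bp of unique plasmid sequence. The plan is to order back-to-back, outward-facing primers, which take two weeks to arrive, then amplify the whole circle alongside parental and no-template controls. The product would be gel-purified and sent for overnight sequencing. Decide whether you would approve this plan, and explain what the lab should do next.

Outward-facing primers would work, but they miss this week, so let's ask whether the pair in the freezer really can give only 130 bp. On linear DNA that would be true. On a circle, each primer can extend past its partner's site and continue all the way round. The resulting long strands can anneal and fill in their ends, giving the whole plasmid with the 130 bp region repeated, about 9.1 kb. A detection PCR would show only the short band whether or not this route was available, because its extension step is too brief.

The serious objection is competition. The short product amplifies more efficiently and may exhaust the reaction before much long product forms. Still, GXL handles this length, a picogram is about 100,000 plasmid copies, and the long band need only be a recoverable minority. That makes success uncertain, but a trial costs a day and a little extract.

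Could something else give a 9 kb band? Picograms of input plasmid would be invisible, so the parental control should be diluted to match. Mispriming on cellular DNA could, but sequencing would expose it. Parental contamination is more deceptive because it would read as a plasmid without mutations. The planned no-template control addresses that, provided the extract reactions are assembled before the parental stock is opened.

Would every base be covered? Primers normally overwrite mutations beneath them, which is a blind spot for the back-to-back design. Here each binding site also occurs internally, where it can be copied from the plasmid, so this product may do better. Scattered polymerase errors should largely disappear in the consensus.

I would not approve waiting. Run the existing pair today with GXL, about ten minutes of extension and 30 to 35 cycles, alongside both controls. Excise any band near 9 kb and send it for overnight long-read sequencing, which needs no custom primers. I am confident about the geometry and much less so about yield, so order the outward pair today as the fallback.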